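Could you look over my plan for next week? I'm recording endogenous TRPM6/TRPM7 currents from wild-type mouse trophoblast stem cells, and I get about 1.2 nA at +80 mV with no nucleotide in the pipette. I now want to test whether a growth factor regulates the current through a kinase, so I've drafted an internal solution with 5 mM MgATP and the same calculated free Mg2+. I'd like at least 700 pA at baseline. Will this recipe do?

Use 1–2 mM instead. The MgATP insensitivity reported for overexpressed heteromers doesn't carry over to your cells, where TRPM6 merely shifts the IC50 from about 1.5 to 3.2 mM, even with free Mg2+ matched. Calculate I = I0 / (1 + ([MgATP]/3.2 mM)^1.8). At 5 mM you would keep about 30%, roughly 370 pA, whereas 2 mM predicts 840 pA and 1 mM nearly 1.1 nA. Check your choice against interleaved nucleotide-free recordings, and include a positive control for signalling, because this curve cannot tell you how much ATP your kinase needs.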